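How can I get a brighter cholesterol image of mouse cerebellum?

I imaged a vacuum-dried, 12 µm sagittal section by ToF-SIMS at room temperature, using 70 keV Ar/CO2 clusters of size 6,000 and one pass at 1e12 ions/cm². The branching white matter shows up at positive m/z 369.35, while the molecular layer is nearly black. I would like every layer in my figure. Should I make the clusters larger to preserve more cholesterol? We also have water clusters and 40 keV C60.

Larger clusters will probably make it worse. Yours carry about 0.3 eV/u already, and yields fall away below roughly 0.2 eV/u. Reducing fragmentation does not help if each impact releases fewer ions. In fact, your C60 gun should give more m/z 369 on this sample despite damaging more molecules, and retuning Ar/CO2 is unlikely to close that gap.

The molecular layer does contain cholesterol, so the black region points to poor sensitivity or matrix suppression. To recover it, switch to water at 70 keV with a cluster size near 20,000. Water boosts ionisation and should show grey and white matter together.

I would try C60 second. Depending on the lab, it can give the strongest image or nearly miss grey matter too. Whether beam energy explains that is unsettled.

To decide for your machine, take a spare section that includes forebrain. At the same dose for each beam, measure around five patches of cortex and five of corpus callosum, then compare average counts / (dose × area). Finally, check that your chosen beam fills in the cerebellar layers.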